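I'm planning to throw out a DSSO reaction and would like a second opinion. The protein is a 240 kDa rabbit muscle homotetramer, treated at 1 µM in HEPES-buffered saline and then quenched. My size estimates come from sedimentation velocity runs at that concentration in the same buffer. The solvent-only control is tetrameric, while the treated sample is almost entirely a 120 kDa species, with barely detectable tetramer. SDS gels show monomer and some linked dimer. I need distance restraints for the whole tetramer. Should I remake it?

Digesting this batch would give you restraints from free dimers that you might wrongly attribute to the tetramer. Yes, remake it.

Half-size species deserve doubt when the evidence is a native gel, because electrophoresis can separate a DSSO-modified complex that was still assembled in the tube. Your sizes come from sedimentation in the working buffer at the working concentration, where the control stayed whole. The dissociation is therefore real, and a size-exclusion run to confirm it would add little.

1. Discard this batch, since it holds too little tetramer to recover.
2. Set up small reactions with lower DSSO concentrations and shorter incubations. Keep the protein concentration, buffer and solvent content constant, and include a solvent-only control.
3. Quench and repeat the sedimentation measurement. Choose a condition that preserves tetramer without producing larger species. If none does, try a reagent with a different reach or residue specificity.
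4. Scale up that condition. If it yields a mixture, purify the tetramer on a column that resolves it from dimers and octamers.
5. Run reducing and nonreducing SDS gels beside untreated protein to distinguish new links from existing disulfides. Do not insist on a strong four-subunit band or loss of the monomer, because an intact assembly may link mostly within its parts.
6. Digest the monomer and oligomer bands separately and analyze them by mass spectrometry. Links in the reduced monomer lie within one subunit. Assign a link between subunits only when extracted ion intensities show that it is absent from the monomer.
7. Map the links onto a structure if one exists. Most alpha carbon distances should be within about 26 Å. Longer ones may indicate flexibility, model error or another conformation, which a correct mass does not exclude. An interface without links may still be a real contact.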